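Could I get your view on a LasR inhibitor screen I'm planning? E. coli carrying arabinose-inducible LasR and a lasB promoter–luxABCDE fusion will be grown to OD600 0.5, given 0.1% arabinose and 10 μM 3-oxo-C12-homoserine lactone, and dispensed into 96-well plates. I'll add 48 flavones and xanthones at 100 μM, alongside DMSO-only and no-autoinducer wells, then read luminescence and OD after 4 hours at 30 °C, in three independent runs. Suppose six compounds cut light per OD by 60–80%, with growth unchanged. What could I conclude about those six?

Let's start with what a lux reporter was built for: comparing promoter activity in cells whose light-making chemistry is otherwise the same. It relies on luciferase, reduced flavin, aldehyde and ATP being equally available in every well. We are adding planar, often phenolic compounds at 100 μM, a class prone to inhibiting flavin-dependent and NAD(P)H-dependent enzymes and disturbing membrane energetics. Could that remove 60–80% of the light? Quite easily, and OD needn't move, because growth doesn't require luciferase and the cultures are already well grown. Neither our DMSO wells nor our no-autoinducer wells would expose it.

We might also worry about colour, but we would need substantial absorbance near 490 nm to lose that much light. Most flavones and xanthones absorb mainly below about 420 nm, so this is unlikely to explain six hits.

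Then we have the arabinose step. LasR is being made while the compounds are present, so reduced induction would also look like inhibition. That seems less likely than interference with light production, but one control can cover both.

So we can conclude that six compounds reduce this reporter's output without reducing growth. Some may inhibit LasR, but we can't yet say which, if any. Let's run dose responses against the same E. coli carrying arabinose-driven luxABCDE without LasR, at similar brightness. Compounds that dim both strains comparably are acting nonspecifically. Those that spare the control become LasR pathway candidates, which we can confirm by measuring lasB transcript in Pseudomonas aeruginosa.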